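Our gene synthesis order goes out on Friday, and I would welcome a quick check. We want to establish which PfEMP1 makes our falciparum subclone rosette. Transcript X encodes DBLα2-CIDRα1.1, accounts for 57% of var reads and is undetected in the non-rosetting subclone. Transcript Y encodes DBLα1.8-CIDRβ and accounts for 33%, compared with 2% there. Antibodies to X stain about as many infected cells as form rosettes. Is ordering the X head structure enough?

Order NTS-DBLα from both X and Y. Exclusivity and matching staining would look the same if X were simply riding on cells that rosette through Y. The 2% background does not eliminate Y, whose head structure actually favors rosetting, though only function can decide.

Assay both proteins side by side for binding to uninfected erythrocytes. Raise IgG against both at once and test rosette disruption, with irrelevant-variant controls. Choose the variant that stains, binds and is blocked by its antibody. Dual display is poorly established, so examine it by two-color staining before claiming it.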